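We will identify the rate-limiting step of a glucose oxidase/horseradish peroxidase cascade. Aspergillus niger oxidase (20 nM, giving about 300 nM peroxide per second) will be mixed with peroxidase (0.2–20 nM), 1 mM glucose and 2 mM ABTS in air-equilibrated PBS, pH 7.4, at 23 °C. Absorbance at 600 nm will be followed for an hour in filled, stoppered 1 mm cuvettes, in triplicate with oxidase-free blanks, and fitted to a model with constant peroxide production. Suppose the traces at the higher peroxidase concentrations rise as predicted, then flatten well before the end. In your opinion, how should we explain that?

The most likely explanation is that the cuvettes have run out of oxygen, which stops the oxidase.

Air-equilibrated buffer at 23 °C holds roughly 250 µM oxygen, and a filled, stoppered cuvette has essentially no fresh supply. Each peroxide molecule costs one oxygen molecule, and the peroxidase returns none. At 300 nM per second, an hour would require about 1,080 µM, four times what is available. The supply would last about 14 minutes at the starting rate, so we should expect a plateau at roughly 15–20 minutes, allowing for some slowing.

The other substrates cannot account for this. When the oxygen is gone, about three quarters of the glucose remains, and only about 0.5 mM of the 2 mM ABTS has been oxidised. High peroxidase concentrations reveal the stop because they consume peroxide as it forms. At low concentrations, accumulated peroxide can keep the colour rising after the oxidase has stalled. The oxidase-free blanks consume no oxygen and will show none of this.

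The plateau therefore should not be read as enzyme inactivation or an intrinsic change in the rate-limiting step, and the constant-production model is invalid over the full hour. Fit only the first few minutes, include oxygen consumption in the model, or lower the oxidase to about 1 nM and rescale the peroxidase series. To confirm the cause, re-aerate a flattened sample, which should start forming colour again.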